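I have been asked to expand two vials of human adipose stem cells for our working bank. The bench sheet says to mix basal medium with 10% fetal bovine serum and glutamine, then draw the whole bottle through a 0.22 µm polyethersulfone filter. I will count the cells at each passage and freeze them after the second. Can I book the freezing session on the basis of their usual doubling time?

I should filter the medium as written and schedule for normal growth.

The filtration that would make me rethink the dates is ultrafiltration at 100 kDa, which people use to clear vesicles from serum. That membrane retains close to nine tenths of the protein too, and adipose stem cells grow poorly on 5% of what comes through. If I needed low-vesicle serum, I would look at precipitating it with polyethylene glycol.

But my sheet specifies 0.22 µm. Those pores are sized to stop bacteria and are far wider than the pores of a 100 kDa membrane. Albumin, growth factors and attachment proteins pass through, and polyethersulfone binds little protein. Many bovine vesicles will pass as well, which is fine for a routine cell bank.

So the job goes like this:

1. In the cabinet, I will combine 445 mL of basal medium, 50 mL of our usual serum lot and 5 mL of 200 mM glutamine.
2. I will draw the mixture through the filter into a sterile bottle, label it with the date and lot, and store it at 4°C.
3. I will thaw the vials quickly at 37°C, dilute the cells in warm medium, pellet them gently and resuspend them.
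4. I will count them, seed at our standard density and incubate at 37°C in 5% carbon dioxide, feeding every two or three days.
5. At about 80% confluence I will detach, count and reseed them, entering the doubling time in the log as always.
6. After the second passage I will count again and freeze them in our standard freezing medium.

None of this calls for extra serum or a special preparation. I will book the session from the usual doubling time, with our normal allowance for recovery after thawing.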